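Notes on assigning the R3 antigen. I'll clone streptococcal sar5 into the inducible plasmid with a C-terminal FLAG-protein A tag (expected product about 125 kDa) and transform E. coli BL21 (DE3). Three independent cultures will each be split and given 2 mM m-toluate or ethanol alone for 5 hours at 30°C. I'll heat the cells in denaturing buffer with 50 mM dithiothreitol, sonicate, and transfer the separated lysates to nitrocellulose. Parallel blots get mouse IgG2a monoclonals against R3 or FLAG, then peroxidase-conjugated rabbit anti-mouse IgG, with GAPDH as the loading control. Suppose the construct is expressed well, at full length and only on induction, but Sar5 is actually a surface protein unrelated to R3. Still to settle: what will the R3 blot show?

The protein A tag binds antibodies by itself. Mouse IgG2a and rabbit IgG both bind it strongly through their Fc regions, whatever their specificity. Heating and dithiothreitol won't prevent this, because its small binding domains have no disulfides and readily refold on nitrocellulose. The fusion will therefore capture the anti-R3 monoclonal and the peroxidase conjugate without carrying any R3 epitope.

Could an induced host or vector protein also cross-react? It would have to carry an R3-like epitope and happen to run near 125 kDa, which is unlikely. Binding by the tag needs no such coincidence, as it sits on an abundant protein of exactly the expected size.

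So the R3 blot will show a clear band at about 125 kDa in all three induced cultures, absent from the ethanol controls and matching the band on the FLAG blot. GAPDH will confirm even loading. It will look just as though sar5 encodes R3, although it doesn't. Neither the replicates nor an empty-vector control would expose the error.

Reclone sar5 with FLAG alone, or untagged, and repeat with an R3-positive streptococcal extract as the positive control. An unrelated Sar5 will then give no R3 band, while the FLAG version still confirms expression. For the existing lysates, probe with secondary antibody alone and with an irrelevant IgG2a. The same band appearing there would show that this construct cannot settle the assignment.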